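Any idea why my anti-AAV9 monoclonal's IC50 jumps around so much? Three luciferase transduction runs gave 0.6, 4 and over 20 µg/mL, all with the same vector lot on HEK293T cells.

I'd first suspect a curve that is shallow or levels off near 50% inhibition, where a small vertical shift moves the IC50 enormously. Overlay the three runs as percent inhibition, without the fits. If the points roughly agree, the IC50 is the unstable part, so report maximum inhibition and area under the curve instead. Check too that every fit used the same constraints and IC50 definition.

If the curves really differ, look at the raw vector-only counts. AAV9 transduces HEK293T poorly, so a weak or scattered control can distort the whole plate. Standardize passage and seeding density, avoid edge wells, and use at least six vector-only wells, ideally 100-fold above background.

Clean curves shifted sideways point to dosing or antibody handling. Extra capsids, including empties, soak up antibody, and both reagents can stick to plastic when dilute. Use fresh aliquots, low-binding tubes and diluent containing carrier protein and 0.001% Pluronic F-68.

Next time, run two independent threefold series from 100 µg/mL on one plate, using the lowest vector dose that gives a solid signal, an hour's preincubation at 37°C and a fixed readout time. Include ADK9 or a known neutralizing serum. If that holds steady across runs while yours wanders, check your prep for aggregation. If both wander, try the more permissive Lec2 cells.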